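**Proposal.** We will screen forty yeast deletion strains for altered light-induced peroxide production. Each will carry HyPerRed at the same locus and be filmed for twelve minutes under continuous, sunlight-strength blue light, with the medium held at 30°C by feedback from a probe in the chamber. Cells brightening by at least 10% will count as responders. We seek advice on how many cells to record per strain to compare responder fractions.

**Review.** Most readers will ask about heating by the lamp, but your chamber's temperature feedback covers that.

My concern is that the stimulus has direct access to the reporter. An input that both provokes a response and disables its readout makes responders look inert. People using luciferase to detect a DNA damage signal meet this when a customary peroxide dose suppresses light output, possibly by oxidation, and a sound sensor seems broken.

In your screen, the interference is bleaching of HyPerRed by the blue light. Few cells may reach your threshold even in wild type, so strains with quite different peroxide production could all score near zero. No sample size would repair that.

Please redefine the response before choosing a number. Under this illumination, bleaching overtakes peroxide-driven brightening. Raw fluorescence barely moves for about two minutes and then decreases, more steeply with more light, while peroxide is still rising. A responding cell is one that loses less than cells carrying the peroxide-insensitive C199S probe.

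Add C199S recordings with identical timing at any intensity you use. Normalise each cell to its value before illumination, then divide sensor values by the corresponding C199S mean at each time point. A hypothetical cell at 0.77 against a control at 0.70 scores 1.1, despite having dimmed. Pilot this in wild type, and calculate cell and culture numbers from the spread of those ratios.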